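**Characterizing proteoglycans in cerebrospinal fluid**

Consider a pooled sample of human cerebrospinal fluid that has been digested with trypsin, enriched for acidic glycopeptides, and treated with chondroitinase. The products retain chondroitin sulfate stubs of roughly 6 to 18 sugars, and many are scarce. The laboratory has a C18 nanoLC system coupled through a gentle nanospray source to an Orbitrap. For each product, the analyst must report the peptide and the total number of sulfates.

The gentle source is the significant detail. Sulfate is lost extensively when protonated glycopeptides undergo HCD, but it appears largely to survive mild ionization. One positive-mode run can therefore provide the peptide from fragments and the sulfate total from MS1. Negative mode, although the intuitive choice, sequences peptides poorly, and polarity switching takes time away from scarce precursors.

Begin with 0.2% formic acid solvents and a spray near 1.8 kV. Survey m/z 600–2000 at 120,000 resolution. Within a three-second cycle, fragment charges 2+ to 7+ at 30% and 40% energy, recording from m/z 100 at 30,000 resolution.

Search for serine modifications of 993.2809 + 379.1115k + 79.9568s, with k disaccharides beyond the unsaturated hexasaccharide and s sulfates, up to k + 3. Permit semitryptic cleavage and neutral loss of the entire glycan, with precursor and fragment tolerances of 5 and 20 ppm. Trace longer chains manually by their mass increments. An acceptable spectrum contains at least three b/y ions, the bare peptide or a linker ladder, and m/z 362.11. An additional ion at 380.12 supports eight or more sugars.

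Next, correct the neutral monoisotopic precursor mass M for adducts and other modifications, and solve:

s = (M − peptide − 993.2809 − 379.1115k)/79.9568

The integer composition must fit within 10 ppm. For example, a glycan mass of 1991.3743 Da corresponds to ten sugars and three sulfates, even if no fragment retains any. Check for phosphate, since a fragment 212.0086 Da above the peptide indicates phosphoxylose, against 211.9991 Da for sulfated xylose.

Finally, overlay precursor traces separated by 79.9568 Da. Distinct peaks favor true glycoforms, and identical profiles may indicate source loss. Any bikunin or decorin should carry about one sulfate per GalNAc near the linker. Substantial loss calls for softer conditions and makes existing counts minimums. This check matters because the evidence rests on one setup, without a direct polarity comparison. Locating the sulfates probably requires negative-mode fragmentation.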